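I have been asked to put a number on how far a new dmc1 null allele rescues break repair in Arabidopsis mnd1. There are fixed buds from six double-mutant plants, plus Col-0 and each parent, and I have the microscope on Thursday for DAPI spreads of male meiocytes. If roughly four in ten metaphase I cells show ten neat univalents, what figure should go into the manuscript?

My first impulse would be to write "40% repaired", but that would overstate it. In mnd1 dmc1 anthers, a large minority of first-division cells look intact, while almost every cell carries fragments in the second division. Cohesion might hold broken pieces in place, or unresolved links between sisters might tear as they part. Either way, I need to look after separation, and another hundred metaphase I images won't help.

So Thursday goes to finding anaphase II. I can't settle for metaphase II, where sisters are still joined. For all four genotypes I'll record fragments and chromatid links, then calculate fragmented cells over cells scored. Uneven groups of whole chromosomes don't count as breakage, because univalents segregate at random. Clean cells would mean repair only provided that breaks had formed.

Seed set can support the cytology if I compare it with both parents, since dmc1 has low fertility without any breakage.

The manuscript gets the anaphase II figure. If nearly all those cells are fragmented, I'll write "milder meiosis I phenotype, repair still defective".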